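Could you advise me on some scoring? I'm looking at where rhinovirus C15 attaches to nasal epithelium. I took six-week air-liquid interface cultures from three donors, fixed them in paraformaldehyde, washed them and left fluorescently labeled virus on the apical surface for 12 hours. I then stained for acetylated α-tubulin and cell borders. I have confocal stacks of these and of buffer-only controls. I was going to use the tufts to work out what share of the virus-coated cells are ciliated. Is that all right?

Images like yours come from particles sticking to cells whose structure was already preserved. Tufts can mislead when rhinovirus C replicates in living ciliated cells, which may lose apical tubulin yet retain FOXJ1, making FOXJ1 the better identifier. Labs disagree about that effect, so check it against mocks if you try live infections. Because you fixed first, the virus could not rearrange anything. Go ahead with tufts. Set the virus threshold on your buffer controls, then divide tufted, virus-coated cells by all virus-coated cells for each donor.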